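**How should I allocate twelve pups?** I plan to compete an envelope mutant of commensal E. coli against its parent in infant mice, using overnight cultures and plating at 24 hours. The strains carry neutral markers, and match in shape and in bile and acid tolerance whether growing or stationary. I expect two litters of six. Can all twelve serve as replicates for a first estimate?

**Best answer:** Every pup would receive cells with the same past, and a state acquired in culture can persist into a test. With envelope mutants, this can mislead: some look normal in stationary phase but deform during growth, so overnight inocula understate their colonization defect. Such a strain would need your pups divided between phases.

That masking depends on a weakness that comes and goes with phase, however, and your mutant matches its parent in both.

So use all twelve as one group. Divide each pup's recovered mutant-to-parent ratio by the plated input ratio, average the logs, and report the geometric mean as the 24-hour index for stationary inocula.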